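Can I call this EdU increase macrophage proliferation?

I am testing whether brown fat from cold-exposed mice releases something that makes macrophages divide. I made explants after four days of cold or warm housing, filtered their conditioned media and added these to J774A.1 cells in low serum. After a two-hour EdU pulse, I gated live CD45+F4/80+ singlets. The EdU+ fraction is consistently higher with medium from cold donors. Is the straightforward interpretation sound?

Yes, it is. That gate becomes misleading when it holds several cell types. In a digest of cold-exposed brown fat, for example, it includes monocyte-derived dendritic cells, which may supply much of the cycling signal while the macrophages barely divide. There you would have to separate the populations before assigning the EdU to either.

Your responding cells, however, are J774A.1, a macrophage line, and the tissue contributes only filtered medium. There are no dendritic cells in the wells to enter the gate, so a larger identity panel would not change your interpretation.

Go ahead with the usual analysis. Set the threshold with a no-EdU control, include unconditioned medium as a baseline, and match the explant mass per volume of medium. Average the replicate wells for each donor mouse, then compare cold and warm donors. A later cell count will confirm that the extra DNA synthesis yields more cells.

You can then report that medium from cold-exposed brown fat promotes proliferation of this macrophage line in culture.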